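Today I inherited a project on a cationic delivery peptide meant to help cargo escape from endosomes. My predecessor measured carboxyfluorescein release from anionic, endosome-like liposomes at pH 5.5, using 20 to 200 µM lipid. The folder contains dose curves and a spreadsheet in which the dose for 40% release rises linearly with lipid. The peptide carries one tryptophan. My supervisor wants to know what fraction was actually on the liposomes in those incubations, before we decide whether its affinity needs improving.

The tempting answer is already in the spreadsheet. With total peptide P and lipid L, the line P = x(L + W/K) yields bound peptide per lipid, x, and a partition coefficient, K. W is the water concentration, 55.3 M at 37°C. Yet a K inferred from leakage is apparent and can exceed the tryptophan value severalfold, despite excellent linearity. At such dilute lipid, I could call the peptide mostly bound when it is mostly free, and we would make the wrong decision.

Perhaps the difference arises because release requires insertion and defects, whereas tryptophan reports each peptide's surroundings. That explanation is unproven and the evidence is slim, so I cannot just scale K down.

First I need liposomes without dye, mixed with peptide across the original incubation concentrations, before any dilution. I will keep the pH 5.5 buffer, temperature and timing, bearing in mind that equilibration may take an hour. I will record full emission spectra from stirred samples excited at 280 nm and subtract the corresponding liposome blanks.

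Next comes a standard of known peptide concentration in that buffer. One log-normal band, probably peaking around 355 nm, defines the free peptide's position and width. Holding those fixed, I will fit every mixture with a free band of adjustable height plus a bound log-normal band of adjustable height, position and width.

Dividing the mixture's free-band height by the standard's, then multiplying by the standard's concentration, gives free peptide F. My supervisor's fraction is (P − F)/P. I also get x = (P − F)/L and K = xW/F. Since K may go up and then down as either concentration increases, I will interpolate between neighboring measurements.

Finally, I need x to fall between zero and P/L, and I need dynamic light scattering to check for aggregation at our concentrations. The bound band should move toward 330–335 nm if the tryptophan is buried. If emission does not shift on binding, I will need a different binding assay.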